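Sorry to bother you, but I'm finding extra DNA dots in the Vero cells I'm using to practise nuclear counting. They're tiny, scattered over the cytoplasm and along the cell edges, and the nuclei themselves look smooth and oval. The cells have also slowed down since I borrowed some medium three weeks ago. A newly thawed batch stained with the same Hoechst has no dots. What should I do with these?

This is most likely mycoplasma, possibly from the borrowed medium. Tiny dots along cell edges and slow growth are typical, while the smooth nuclei argue against apoptosis and the clean batch clears your Hoechst. I'd discard the affected cells and practise on the new ones.

- Tell your supervisor or lab manager and the medium's owner today, since other cultures may be affected.
- Before discarding, save 1 ml of medium that has been on dense cells for two to three days, and test it by mycoplasma PCR. Test the new batch too, because Hoechst misses light infections.
- Dispose of the opened medium, PBS and trypsin used with those cells, and clean the hood, incubator and water bath.
- Quarantine anything handled alongside them or frozen in the past three weeks.
- Give the new cells fresh reagents, handle them first and retest in two to three weeks.

If the PCR is negative, grow a quarantined flask without antibiotics for a week, look for ordinary bacteria and retest. Penicillin and streptomycin won't clear mycoplasma, and a two-week Plasmocin treatment is only worthwhile for irreplaceable cells.

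This is common, and you did well to spot it. Keep your images as a reference for next time.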